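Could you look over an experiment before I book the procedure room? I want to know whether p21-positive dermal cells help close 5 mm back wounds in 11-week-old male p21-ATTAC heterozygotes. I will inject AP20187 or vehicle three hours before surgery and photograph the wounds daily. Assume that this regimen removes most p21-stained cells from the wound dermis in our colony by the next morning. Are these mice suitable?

A closure curve tests a cell population only if the drug removes it in time. In young male p21-ATTAC mice, a single 2 mg/kg dose before wounding slows early closure in homozygotes but not significantly in heterozygotes. Labs get differing results, so local depletion needs checking. Your regimen already removes most of the dermal targets, which leaves no reason to rebreed. Randomize the mice, inject as planned, confirm depletion in a separate cohort 24 hours after dosing, and compare closure on days 1–3. Use your heterozygotes.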